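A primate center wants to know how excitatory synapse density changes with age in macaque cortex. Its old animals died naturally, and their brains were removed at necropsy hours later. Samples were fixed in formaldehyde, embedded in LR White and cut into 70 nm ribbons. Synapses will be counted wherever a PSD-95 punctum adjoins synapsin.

Most people would first try the standard clone, K28/43. But counted density is roughly true density times the fraction labeled, and that fraction depends on one epitope remaining accessible. Tissue history can therefore erase one clone's count while sparing another's. K28/43 labels surgical human cortex, yet almost completely fails in identically embedded autopsy cortex, where its siblings K28/77, K28/74 and K28/37 work. Whether necropsied macaques behave likewise is uncertain. It follows that you should screen those siblings on these very blocks, choose one whose puncta adjoin synapsin across consecutive sections, and use it at every age.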